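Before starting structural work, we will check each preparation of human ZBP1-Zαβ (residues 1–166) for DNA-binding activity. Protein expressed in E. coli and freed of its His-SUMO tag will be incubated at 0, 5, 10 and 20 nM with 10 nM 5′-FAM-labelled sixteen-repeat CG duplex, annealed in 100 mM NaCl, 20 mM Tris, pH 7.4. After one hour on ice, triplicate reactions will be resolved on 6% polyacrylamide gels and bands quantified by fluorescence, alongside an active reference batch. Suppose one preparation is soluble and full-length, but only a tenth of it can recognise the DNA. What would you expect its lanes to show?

Let's start with what the scanner sees, which is fluorescein on DNA. A band moves up only if protein stays attached during the run, so inactive protein is invisible and a completely dead preparation should resemble the zero lane. This self-complementary sequence may also give a hairpin band, but we would see that without protein too.

Could the protein be holding the dye instead? To mislead us, otherwise inactive protein would need to bind fluorescein at nanomolar concentrations and hold on through electrophoresis. Incidental dye binding is usually orders of magnitude weaker. Nor should the protein need the label, since Zα domains recognise the Z-form backbone that CG repeats readily adopt. We can set that aside.

Next we ask whether the active tenth could shift all the probe and hide the defect. That would take a large excess of protein, and we have at most two molecules per duplex. Our active concentrations are only 0.5, 1 and 2 nM against 10 nM DNA. Even with perfectly tight binding and one protein per duplex, we could shift at most about 5, 10 and 20 percent. Finite affinity, the cost of flipping B-DNA to Z-DNA and several proteins sharing a duplex all lower those figures. The reference, meanwhile, has 5, 10 and 20 nM available and shows us how much shift these conditions support.

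So we expect a strong free-DNA band in every lane, with little or no shift at 5 and 10 nM and at most a faint complex at 20 nM. That top lane should look like roughly 2 nM of reference protein, and thus weaker than the reference's 5 nM lane. The preparation will read as clearly deficient beside the active batch, although we may not be able to distinguish a tenth active from wholly inactive.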